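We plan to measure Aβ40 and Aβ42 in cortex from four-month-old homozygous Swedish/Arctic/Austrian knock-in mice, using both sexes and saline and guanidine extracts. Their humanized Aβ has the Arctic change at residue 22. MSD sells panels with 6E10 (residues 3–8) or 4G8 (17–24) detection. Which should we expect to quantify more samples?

Your target is altered where one detector binds. That invites you to rule the detector out, but a substitution can leave useful binding, and sensitivity also depends on background, access to the site and the forms of target present.

Here the map favours 6E10, and following it could cost you your weakest samples. In young brain like yours, 4G8 is reportedly the more sensitive kit, despite the mutation. That rests on one laboratory's word, and the margin and reason are unknown.

So expect 4G8 to do better, and start there if you can buy only one. Otherwise, run both on identical pools, beginning with undiluted saline extract and guanidine extract at 1:20, with guanidine matched in the standards. For each peptide, keep the kit that quantifies at the greatest dilution with acceptable linearity and spike recovery. Even the winner may under-read, so calibrate with synthetic Arctic peptides before quoting absolute concentrations.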